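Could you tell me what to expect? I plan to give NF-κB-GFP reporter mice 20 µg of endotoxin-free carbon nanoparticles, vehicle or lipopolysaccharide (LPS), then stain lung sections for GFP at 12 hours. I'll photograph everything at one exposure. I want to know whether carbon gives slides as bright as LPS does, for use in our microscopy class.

Expect bright LPS slides, and carbon slides that resemble vehicle.

Your design resembles a risky one, in which a test adequate for strong signals makes lesser ones seem nonexistent. Some active hydrogenase enzymes, for instance, stay invisible on gels stained under dilute hydrogen while others show up. In these mice, carbon can inflame the lung without visible GFP, probably because the stain misses modest activation. Anyone seeking the responding cells therefore needs qPCR of purified populations.

That error, however, requires reading a blank as biological inactivity. You are asking only how bright the slides are. Your carbon lungs may well harbour an unseen response, but it cannot make them any better for the class. Stain as planned, compare at your fixed exposure, and use the brighter set.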